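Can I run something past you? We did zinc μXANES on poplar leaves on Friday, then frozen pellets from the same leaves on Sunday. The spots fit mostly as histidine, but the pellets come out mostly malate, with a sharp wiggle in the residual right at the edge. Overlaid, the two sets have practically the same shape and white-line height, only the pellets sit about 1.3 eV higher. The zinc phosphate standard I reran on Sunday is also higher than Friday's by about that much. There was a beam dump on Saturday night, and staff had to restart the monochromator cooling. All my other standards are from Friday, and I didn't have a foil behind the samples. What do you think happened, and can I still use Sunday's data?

Most likely the monochromator's energy calibration shifted when the cooling was restarted, and Sunday's data are recoverable. Your phosphate standard moved by the same amount as the pellets, and a sharp residual at the edge is typical of an energy offset. The fit is probably choosing malate to make up for that shift, so don't report it as a chemical difference.

Here is what I'd do:

1. Align Sunday's phosphate to Friday's using the first derivatives, and note the exact offset. Check that the whole spectra then overlay, including the white line.

2. Compare Sunday's individual scans in time order, since the crystals can take hours to settle thermally. If the edge holds still, one correction will do. If it creeps, use repeat scans to estimate the drift, or drop the early ones. Staff may have temperature logs showing when it settled.

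3. Apply the phosphate offset, about minus 1.3 eV, to everything collected after the restart. Don't align the pellets directly to the spots, because that would erase any real difference.

4. Renormalize both sets identically and refit with Friday's standards, from roughly 20 eV below the edge to 50 eV above. Keep the energy shifts fixed, as floating them lets calibration trade off against composition.

I'd expect the wiggle to disappear and the pellets to fit much like the spots. If substantial malate remains, it could be real, since pellets include diffuse zinc that selected spots can miss. Refit with the offset changed by about 0.3 eV either way to see how firm the proportions are. If they swing widely, report that the bulk and spot spectra are similar, and ask for a short rerun of one pellet with histidine and malate standards.

Describe the correction in your methods. Next time, record a zinc foil with each scan or, if the sample blocks the beam, every few hours and after any interruption.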